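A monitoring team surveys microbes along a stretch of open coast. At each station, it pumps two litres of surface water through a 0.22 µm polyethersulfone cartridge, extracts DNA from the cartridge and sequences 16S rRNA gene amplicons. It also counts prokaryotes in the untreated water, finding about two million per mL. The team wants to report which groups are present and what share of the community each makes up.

**1. How many cells should the team assume it collected?**

It should assume about nine tenths. Roughly 9-15% of coastal prokaryotes go through this kind of membrane, and the share differs for other materials. With a passage fraction f of 0.12, the cartridge retains N(1 − f), or about 1.76 million of the two million cells in each mL. Some 240,000 per mL leave in the outflow.

**2. Can the cartridge's proportions be read as those of the sea?**

They will be somewhat biased, because the escaping cells are smaller than average and disproportionately belong to Pelagibacterales, small Actinobacteriota and Marine Group II archaea. Those groups will be underrepresented, and one overall multiplier cannot restore them. The list of abundant taxa suffers less, since most occur in both fractions.

**3. How can the team assess the loss?**

The default range has a narrow evidence base, so the team should count the outflow, including dim cells, and divide by the untreated count to obtain its own f. It should then collect the outflow's cells on a 0.1 µm filter and sequence them, remembering that a few pass even that.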